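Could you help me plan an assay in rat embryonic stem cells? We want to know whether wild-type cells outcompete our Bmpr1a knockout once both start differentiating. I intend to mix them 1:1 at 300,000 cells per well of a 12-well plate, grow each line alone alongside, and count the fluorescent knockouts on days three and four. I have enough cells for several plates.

The usual approach is to seed heavily, as you propose, to intensify competition, but that can conceal the very thing you want to see. In the equivalent mouse cultures, Bmpr1a−/− cells are eliminated well when seeded sparsely and less well when crowded. Not all labs find the same trend, and whether it extends to rat cells is unsettled, so use your spare plates to test it.

Make 40,000 cells of each genotype your starting condition. Include it in a triplicate series of 40,000, 80,000, 160,000 and 320,000 total cells per well, with monocultures at every total. Feed all wells on the same daily schedule.

For each well, divide the knockouts counted by the knockouts seeded. Then divide the coculture figure by its monoculture partner. The further this falls below one, the stronger the elimination.

Should every density give about one, verify differentiation, the medium and a known loser before saying that rat knockouts escape. Keep your dense setup if it shows reproducible elimination against healthy controls. If only the sparser wells do, move to those.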